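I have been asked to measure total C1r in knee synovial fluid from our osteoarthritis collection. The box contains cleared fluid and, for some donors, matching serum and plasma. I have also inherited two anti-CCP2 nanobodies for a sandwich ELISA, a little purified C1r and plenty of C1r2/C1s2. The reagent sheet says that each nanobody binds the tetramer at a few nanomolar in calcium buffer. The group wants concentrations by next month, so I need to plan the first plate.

I should start with what C1r is attached to. In serum it is nearly all in C1, with C1s and C1q, and joint fluid may contain that complex too. Assembly probably hides CCP2 epitopes. The reagent sheet cannot reassure me, since it describes single binders without C1q. I could calculate that dilution ought to break up C1, but serum can remain undetectable at 1:100 even without added calcium. I will chelate the calcium that holds it together.

1. I will make PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, which takes 1 mL of 0.5 M stock per 100 mL. No calcium goes in. This is the choice that matters most.
2. I will dilute serum 1:100 and onward in it. Joint fluid may hold less C1r, so I will try dilutions on either side of that and keep those on the curve.
3. My standards go into the same buffer. For tetramer, I multiply the mass by 0.52 to get C1r.
4. I will incubate on the coated plate for two hours at 37 °C, wash and detect. Preincubation may be unnecessary, so I will compare direct loading with an hour in EDTA at 4 °C.
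5. I will run fluid, serum and purified C1r with and without EDTA. If only the biological samples gain signal, that indicates unmasking.
6. I will check that more EDTA gives no further rise, and that treated serum matches EDTA plasma from the same donor.
7. I will include purified C1s and C1r-depleted serum, which should both be near blank.
8. I will require dilution-corrected values to agree. Recovering a spike would not prove that I can see the endogenous protein.

The basis for this is slim, concerns serum, and does not establish complete recovery. I will commit the collection only once these checks hold for joint fluid.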